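When a sample holds several materials, different things can produce the same simple shape, and a count based on that shape runs high.

Consider software that judges pollen viability by counting stained particles. Certain varieties have small blobs beside their grains, probably extruded cytoplasm. These are recorded as additional living grains, so those varieties seem healthier than they are.

Or consider bacteria being burst by viruses. Mutants with no biofilm matrix can gather into large clumps, possibly pushed together by released polymers. A program that measures all dark objects reports biofilm from strains that cannot build it.

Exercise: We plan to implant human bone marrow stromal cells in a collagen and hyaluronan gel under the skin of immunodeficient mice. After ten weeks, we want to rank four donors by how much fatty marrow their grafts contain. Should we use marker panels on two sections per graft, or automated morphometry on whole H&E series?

Solution: The round hole corresponds to the stained particle and the dark object, and the carrier is a possible source of impostors. Matrigel bone grafts can contain fat-free vacuoles, probably residual gel, even after eight weeks. Whether this gel behaves likewise is only a suspicion, and some ossicles do make true fat. If it does, morphometry will overstate fat and could rank donors by how much carrier remains.

Choose the markers. Blobs and clumps can often be filtered by size, but no size rule is established for these holes. Reserve frozen tissue, stain for perilipin and with Oil Red O, and include identically processed fat. Real adipocytes should show a perilipin rim and lipid, whereas gel pockets should show neither. Also compare the cellular cavities with native marrow, looking for blood precursors, megakaryocytes and sinusoids, and count them as marrow-like only once you have distinguished them from inflammation.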